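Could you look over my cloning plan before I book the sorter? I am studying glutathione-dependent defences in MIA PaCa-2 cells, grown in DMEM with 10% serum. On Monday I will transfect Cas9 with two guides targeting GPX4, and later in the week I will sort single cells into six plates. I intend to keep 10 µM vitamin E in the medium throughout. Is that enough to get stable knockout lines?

Yes, your plan is appropriate. Vitamin E falls short when the deleted gene is GCLC. Pancreatic cancer cells lacking that enzyme cannot make glutathione and die largely by apoptosis, so they are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.

Your guides target GPX4. Glutathione synthesis remains intact, and what the cells lose is their means of removing lipid peroxides. They die by ferroptosis, which vitamin E prevents, so the GCLC recipe should not be carried over.

1. Add 10 µM vitamin E at transfection, and keep it in the collection plates and every later feed.
2. Expand the colonies and confirm GPX4 loss by sequencing and immunoblotting.
3. Split a confirmed clone into wells with and without vitamin E, keeping your main stock supplemented.
4. Follow viability and BODIPY C11 oxidation, taking early readings before the cells are lost.

Withdrawal should raise lipid peroxides and kill the cells, while vitamin E should prevent both. Findings on this pathway differ between laboratories, so complete that check before banking your lines.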